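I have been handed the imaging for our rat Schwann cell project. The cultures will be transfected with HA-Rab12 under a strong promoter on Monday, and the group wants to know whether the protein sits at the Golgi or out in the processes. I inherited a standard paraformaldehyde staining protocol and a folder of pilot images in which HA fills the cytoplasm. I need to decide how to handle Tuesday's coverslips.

I should permeabilize the live cells briefly with cold digitonin, let the cytosol wash away, and fix afterward. That order matters most. With this much Rab12, unbound protein can swamp whatever is on the Golgi, and the inherited protocol crosslinks it all before any detergent arrives. Recloning would not help, since the soluble pool is there with either end tagged. Digitonin suits the job because it favors the cholesterol-rich surface membrane over the organelles.

On Monday I'll make and refrigerate the buffer, which is 20 mM HEPES at pH 7.2 with 110 mM potassium acetate and 2 mM magnesium acetate. I also need a bottle at 5× strength.

On Tuesday I'll give the cells two gentle 1× washes, then 5 minutes on ice with digitonin at 40 µg/mL in 1×. Next come one 1× wash, 5 minutes in 5×, and a last 1× wash. Then they get 15 minutes of 4% paraformaldehyde, a PBS wash, and 30 minutes of blocking in PBS with 0.2 M glycine, 0.1% Triton X-100 and 2.5% fetal bovine serum. I'll finish with HA and GM130 antibodies and our usual secondaries.

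I can't assume this transfers to Schwann cells. The support is qualitative and from HeLa, and other groups' results are inconsistent. I'll check using unextracted cells for comparison, untransfected cells for antibody background, and soluble GFP for washout. Leftover cytoplasmic GFP means I need longer or stronger digitonin. Lifting cells or a misshapen Golgi mean I should ease off. If HA is lost entirely, I'll swap the 5× soak for 1×, because high salt may pull off loosely attached protein.

Even a clear Golgi signal will show only what withstands extraction. I won't be able to say what fraction is bound in life, or that empty processes never held Rab12.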